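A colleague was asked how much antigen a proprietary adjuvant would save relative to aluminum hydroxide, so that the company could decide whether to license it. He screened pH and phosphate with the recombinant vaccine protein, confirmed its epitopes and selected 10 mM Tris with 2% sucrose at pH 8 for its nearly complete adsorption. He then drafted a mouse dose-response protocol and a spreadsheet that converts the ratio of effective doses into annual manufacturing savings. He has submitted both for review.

Rebuild the alum benchmark with near-physiological salt before calculating any savings. The spreadsheet depends directly on how much antigen alum needs, and a low-salt formulation can need much more even when adsorption is excellent. The penalty might be around tenfold, all of which would be credited to the licensed product. That figure is rough. The evidence covers one antigen in one mouse strain and does not fully separate salt from Tris concentration, so he should check it with this protein.

1. Work out the ionic strength of the injected mixture from I = ½Σcz², where c is each ion's concentration and z is its charge, allowing for dilution by the gel stock. His recipe gives about 5 mM, with nothing from sucrose.

2. Prepare a candidate containing 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. PBS is an alternative, although phosphate competes for the gel surface.

3. Measure adsorption and conformational epitopes afresh in each buffer. A candidate with 70–80% bound remains eligible. Precipitation or very poor binding, such as under a fifth, is a warning.

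4. Set uniform mixing and holding times, and track settling or particle size between batches. Salt promotes aggregation, but that is an unproven explanation for its benefit, and no target size is established.

5. Immunize at about three antigen doses covering a hundredfold range, with the same aluminum dose throughout. Retain the original buffer to measure the salt effect. Select the benchmark on antibody responses across doses, preferably backed by a functional assay. If the budget covers only one alum formulation, use Tris with NaCl.

6. Verify that the benchmark beats antigen alone, and compare it with the proprietary adjuvant after every immunization, since the ranking can change with boosting.

Only the dose ratio against that benchmark, on the intended schedule, belongs in the licensing calculation.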